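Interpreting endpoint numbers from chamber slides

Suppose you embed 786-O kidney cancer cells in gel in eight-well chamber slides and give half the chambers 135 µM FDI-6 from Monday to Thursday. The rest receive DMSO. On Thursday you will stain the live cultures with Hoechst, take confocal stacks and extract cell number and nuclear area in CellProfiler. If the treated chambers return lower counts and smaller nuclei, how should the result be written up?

Hold off on reporting fewer cells. Under these conditions, about half of 786-O cells have no nucleus visible by live Hoechst, and a pipeline that starts from nuclei omits them without warning. The nuclei that remain are often small or fragmented, so one cell can also be counted several times.

1. Make the cell bodies visible. Incubate live treated and DMSO chambers for 30 minutes with 2 µM calcein-AM, which fills living cells, and 4 µM ethidium homodimer-1, which labels dead ones. Add Hoechst 33342 to 5 µg/mL at minute 22.

2. Merge the three channels with transmitted light. Examine about 100 treated and 100 control cells through their full depth. Look for treated bodies lacking Hoechst signal at depths where control nuclei are clear.

3. If you find them, change the counted object to the body. Start by trying calcein outlines as the primary objects, with no nuclear seed, and add cells seen only in ethidium or transmitted light. Disable roundness filtering, which would reject thin, protruding cells. Call clusters that cannot be split colonies.

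4. Have someone count coded images by hand and compare the totals. Calcein works for colony outlines, but how completely it captures the affected cells is still an open question.

5. Link every DNA piece to the body enclosing it. Divide the number of cells with no detectable nucleus by all cells scored, and do the same for cells with fragmented nuclei.

6. Wash, fix and permeabilize the cultures, then stain with a far-red DNA dye. Move to this preparation if it reveals the missing nuclei. If they are still absent while control nuclei stain well, describe the finding as nuclear loss and assess viability with a separate test.

In the write-up, give the checked cell count and both fractions next to nuclear area, and state that the area applies to visible nuclei only.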